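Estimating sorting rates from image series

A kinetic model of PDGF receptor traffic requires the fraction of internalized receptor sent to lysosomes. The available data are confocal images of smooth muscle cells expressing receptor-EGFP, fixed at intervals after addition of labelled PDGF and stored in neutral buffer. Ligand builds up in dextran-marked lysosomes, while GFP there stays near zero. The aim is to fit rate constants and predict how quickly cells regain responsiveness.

Remeasure the time course in permeabilized cells before fitting any constants. Using fixable dextran, prepare paired fixed samples for every interval. Incubate one at room temperature for 20 minutes in neutral PBS containing 0.25 mg/mL saponin. Acquire both identically in neutral buffer and compare background-corrected GFP within dextran masks. If saponin reveals signal, fit the permeabilized series, allowing for tag digestion.

Fixation and neutral storage do not guarantee that acid-quenched GFP recovers. A model fed false zeros will underestimate lysosomal sorting and may predict too much recycling and overly fast recovery. The pairing matters because unmasking is sparsely documented and its mechanism unconfirmed.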